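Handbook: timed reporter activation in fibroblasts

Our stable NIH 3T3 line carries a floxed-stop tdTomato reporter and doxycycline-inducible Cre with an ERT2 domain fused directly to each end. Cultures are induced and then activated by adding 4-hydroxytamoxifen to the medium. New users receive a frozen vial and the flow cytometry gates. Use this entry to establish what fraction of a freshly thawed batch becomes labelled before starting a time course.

Cre that is released by cleavage becomes free only when its last tether breaks. That is a concern with PhoCl and ERT2 on both sides, where light can convert the protein without producing recombination, and one PhoCl followed by tandem ERT2 is preferable. Our line is activated by ligand binding, and the fusion enters the nucleus whole. Nothing has to be cut, so keep the construct and follow the standard procedure.

1. Plate untreated, doxycycline-only, 4-hydroxytamoxifen-only and doubly treated wells with matched solvent. These separate intended activation from background.
2. Give doxycycline for 24 hours, so that the fusion is present when the ligand arrives.
3. Add 4-hydroxytamoxifen across a range of about 0.1-1 µM for another day, maintaining induction, because the dose required varies between lines.
4. Wash and grow the cells for five to six days, which lets tdTomato accumulate and reveals leak.
5. Count positive cells, because nuclear entry alone does not prove excision. Adopt the lowest dose that gives adequate labelling above the controls.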